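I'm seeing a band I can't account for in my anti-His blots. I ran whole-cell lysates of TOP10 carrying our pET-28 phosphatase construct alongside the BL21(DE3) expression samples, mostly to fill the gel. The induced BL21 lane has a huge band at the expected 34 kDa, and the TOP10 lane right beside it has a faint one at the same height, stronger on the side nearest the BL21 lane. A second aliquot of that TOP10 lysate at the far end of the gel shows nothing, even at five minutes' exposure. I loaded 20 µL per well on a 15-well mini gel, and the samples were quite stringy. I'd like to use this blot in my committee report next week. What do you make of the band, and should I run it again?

The band is almost certainly spillover from the BL21 lane. It's strongest on the side facing that lane, and the same lysate is blank when loaded far away. TOP10 also lacks T7 RNA polymerase, so you wouldn't expect appreciable expression from pET-28. Twenty microlitres is at or beyond the capacity of many 15-well mini gels, and stringy genomic DNA readily drags sample into the next well as you withdraw the tip.

Your expression result stands, but I'd rerun it for the report. It takes a day or two with the lysates you have, and saves you explaining a band in a negative control.

First get rid of the viscosity. Sonicate the samples briefly, or pass them several times through a fine needle, then heat at 95 °C for five minutes and spin for five minutes at full speed. If they're still stringy, dilute them with more sample buffer. For fresh pellets, about 100 µL of sample buffer per 1 mL of culture at an OD600 of 1 works well.

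Load 5 to 10 µL per well with gel-loading tips, and dilute the induced sample 1:10 to 1:50, since a huge band is probably saturating the detection anyway. I'd run the ladder, TOP10, uninduced BL21, a lane of sample buffer alone, and then induced BL21, loading that one last. Take several exposures, and photograph a Ponceau stain before blocking to show that the blank lane contains protein. A faint band in uninduced BL21(DE3) would be ordinary leaky expression. If the TOP10 band did persist with that spacing, I'd make a fresh lysate in case the tube had been contaminated.

If you run out of time, the existing blot is acceptable for a committee. Show it with the distant TOP10 lane included, and state in the legend that the faint signal is attributed to spillover from the adjacent lane.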